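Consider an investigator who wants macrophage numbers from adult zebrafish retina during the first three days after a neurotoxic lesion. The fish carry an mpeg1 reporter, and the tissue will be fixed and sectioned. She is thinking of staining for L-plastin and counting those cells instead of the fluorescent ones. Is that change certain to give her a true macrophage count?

The usual practice is to count reporter-positive cells, but a reporter that is complete in healthy retina can miss macrophage-like cells after injury, lowering only the injured counts. This is known from visual evidence in one mCherry line after ouabain, and is a risk with other lines or lesions. Does L-plastin guarantee a macrophage count? No. It reveals the missed cells but also labels other leukocytes. She should still count every L-plastin⁺ cell regardless of reporter signal, report leukocytes, and say macrophages only where morphology or a marker such as mfap4 supports it.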